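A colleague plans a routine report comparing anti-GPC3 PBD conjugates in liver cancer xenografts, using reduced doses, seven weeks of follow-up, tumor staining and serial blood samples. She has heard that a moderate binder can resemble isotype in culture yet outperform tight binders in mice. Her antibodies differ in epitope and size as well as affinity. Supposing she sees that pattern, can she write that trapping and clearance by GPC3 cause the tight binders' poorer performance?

She can present it as the leading explanation. The pattern needs no qualification: a moderate binder that resembles isotype in culture controls tumors longer at low doses, while tighter binders stay near vessels and, after the first week, leave blood faster. Her design can reveal this, but cannot separate trapping by GPC3 from effects of epitope, size or clearance unrelated to the target. If her data agree, she should report them directly and write that the poorer control “most likely reflects retention and clearance through GPC3,” naming those alternatives.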